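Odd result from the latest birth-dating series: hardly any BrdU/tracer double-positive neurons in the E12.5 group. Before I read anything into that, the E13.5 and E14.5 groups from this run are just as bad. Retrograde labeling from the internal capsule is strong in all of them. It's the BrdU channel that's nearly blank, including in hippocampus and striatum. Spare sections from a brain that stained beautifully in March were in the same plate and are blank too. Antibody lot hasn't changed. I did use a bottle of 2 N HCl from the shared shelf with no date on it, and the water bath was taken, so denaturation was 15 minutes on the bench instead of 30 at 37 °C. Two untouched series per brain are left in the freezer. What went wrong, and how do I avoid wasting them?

The denaturation almost certainly failed. The antibody can only reach BrdU in single-stranded DNA, and 15 minutes at room temperature is much milder than your usual treatment. The undated acid may have contributed, though 2 N HCl keeps well if it was made correctly. The blank March control points to the staining, so this run says nothing about your injections or birth dates.

Leave the frozen series alone while you run a pilot on more March sections, or any known positive tissue. Make fresh 2 N HCl, about one volume of concentrated acid added to five of water, and prewarm it. Treat for 30 minutes at 37 °C, neutralize in 0.1 M borate at pH 8.5 for 10 minutes, and wash three times in PBS before blocking. Alongside it, run fresh acid for 15 minutes on the bench. If only the warm condition works, you have your explanation. Testing the old bottle isn't worth the tissue.

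Include a few of the blank experimental sections too. They can often be denatured properly and restained, which could recover the whole run without touching your reserves. Image their tracer first, because acid can weaken fluorescence, and compare it afterward. If it suffers, detect it with an antibody where one exists, or register the images taken before and after.

If the March tissue stays blank with proper denaturation, try a fresh primary aliquot and a proven secondary, since an unchanged lot can still have been stored badly. Check the imaging settings against an old positive slide. Should you need another route, citrate retrieval at pH 6 and about 95 °C for 20 minutes often works, though it also needs a tracer check.

Once the pilot works, stain one or two sections from each brain to confirm incorporation. Then process one full series, with all ages together and a positive control, and keep the last in reserve. A 37 °C incubator will do if the bath is taken again.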